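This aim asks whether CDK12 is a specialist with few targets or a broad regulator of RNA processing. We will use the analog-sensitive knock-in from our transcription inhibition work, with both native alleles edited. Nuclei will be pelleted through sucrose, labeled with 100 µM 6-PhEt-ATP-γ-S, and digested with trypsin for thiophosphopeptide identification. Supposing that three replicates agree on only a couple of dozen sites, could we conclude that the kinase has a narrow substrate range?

Review: The argument treats the length of a detected list as a property of the enzyme, although the system's only credential is that it can be inhibited. Whenever detection depends on freshly made product, a low-yield reaction reveals just its most visible targets. It can reveal the same few every time, so agreement between replicates says little about completeness.

In this proposal the fresh product is thiophosphate deposited by native amounts of CDK12-AS. That labeling can be sparse, probably because the kinase is scarce or because many sites are phosphorylated before harvest. The two possibilities have not been distinguished. In either case the count errs low, and a broad regulator would pass for a specialist.

A knock-in that serves well for inhibition may thus be too weak for substrate mapping. Please introduce additional tagged CDK12-AS into this line, document the higher level by immunoblot, and show that cyclin K co-precipitates with it. Require stronger specific labeling on a thiophosphate ester blot, followed by recovery of the noncanonical repeats of the polymerase II C-terminal domain. Since overexpression can exaggerate breadth, compare the candidates with phosphoproteomics of inhibitor-treated cells at endogenous kinase levels, and present the supported sites as a minimum.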